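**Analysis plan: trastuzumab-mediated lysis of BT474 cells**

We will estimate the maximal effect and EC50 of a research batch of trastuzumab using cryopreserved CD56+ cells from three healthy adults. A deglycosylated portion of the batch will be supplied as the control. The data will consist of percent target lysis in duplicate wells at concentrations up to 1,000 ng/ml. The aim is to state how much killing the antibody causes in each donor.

Most analysts would begin by subtracting the deglycosylated curve as background. We will take background from effectors plus targets without antibody, because deglycosylated trastuzumab can itself trigger killing in this system. Near our top dose, its lysis can be roughly 40% of the parent's maximum, before natural killing is removed from either. Subtracting that would understate the parent's effect.

1. We will rest the isolated CD56+ cells for 18 hours, then incubate five per target for three hours.
2. Each donor will receive both antibodies in duplicate tenfold steps from 0.0001 to 1,000 ng/ml. This spacing is workable, although it has not been shown to be superior to others.
3. Every plate will carry no-antibody wells and antibody-treated targets without effectors.
4. For both antibodies, we will calculate net lysis as lysis with antibody minus the same donor's mean no-antibody lysis.
5. We will fit the parent's maximum and EC50 separately for each donor. If the deglycosylated curve lacks a plateau, we will give its top-dose lysis in place of an unreliable EC50.
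6. The lot will qualify as a negative control only over doses where it matches baseline in all three donors while the parent kills.

Is this certain to work? The no-antibody baseline does avoid subtracting antibody-driven killing, since those wells contain no antibody. Obtaining a silent control is not guaranteed. Residual activity is established for one preparation, ours may differ, and any substitute needs its own validation. The titration will also show only whether our lot is active, without identifying a cause.

If the lot's effector-dependent lysis exceeds baseline beyond replicate scatter, we will report it as active and test F(ab')2 fragments as a replacement. Under either outcome, our primary estimates will use the no-antibody baseline.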